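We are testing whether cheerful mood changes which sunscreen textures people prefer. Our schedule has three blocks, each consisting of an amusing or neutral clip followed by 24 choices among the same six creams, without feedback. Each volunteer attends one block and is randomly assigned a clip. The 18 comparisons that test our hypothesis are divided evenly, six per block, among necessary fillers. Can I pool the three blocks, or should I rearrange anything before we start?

Keep the even split and pool all three blocks. Fit a mixed-effects logistic regression of choice on mood group, allowing for differences among volunteers and cream pairs.

Concentrating key comparisons in the opening block matters when the same people go through repeated inductions and blocks, because the effect on their choices can fade even while their ratings keep responding. Your volunteers each attend one block, so every choice comes shortly after that person's first clip. Your third block is as fresh as your first, and moving comparisons between them would gain nothing.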